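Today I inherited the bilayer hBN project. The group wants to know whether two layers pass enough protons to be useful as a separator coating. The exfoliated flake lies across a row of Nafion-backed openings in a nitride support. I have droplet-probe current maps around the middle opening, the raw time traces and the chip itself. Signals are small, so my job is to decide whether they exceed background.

The routine choice would be to call everything on nitride background, but that could hide a weak signal by putting real transport into my blank. Protons may cross at a wrinkle and follow the cavity underneath to an opening, probably through water.

The evidence for this is slight and comes from monolayers. In a bilayer it is untested and should be weaker, so I need to look rather than assume.

I will confirm the local thickness, then collect AFM height and adhesion maps of the chip as it is now, since coating creates wrinkles. I must include the adjacent openings, because a ridge in my frame could be fed from either side.

Next I will average the settled end of each trace, check for consistent wetting, and overlay current on topography. Only flat supported pixels away from ridges and rims go into the blank. Active ridges that reach an opening get their own category, while unconnected activity needs a leak check. Then I can compare suspended wrinkles, rims and smooth bilayer separately against that blank.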